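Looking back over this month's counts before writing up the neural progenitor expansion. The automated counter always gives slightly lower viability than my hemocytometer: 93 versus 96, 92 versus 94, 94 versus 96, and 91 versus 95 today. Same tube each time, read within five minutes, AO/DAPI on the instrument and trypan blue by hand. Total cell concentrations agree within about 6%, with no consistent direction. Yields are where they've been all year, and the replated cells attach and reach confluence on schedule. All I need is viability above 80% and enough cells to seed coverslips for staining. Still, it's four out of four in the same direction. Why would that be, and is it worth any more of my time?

This is almost certainly a small difference between methods, and it isn't worth more of my time. The gap averages just under three percentage points, and my lowest reading is eleven points above the cutoff.

There are two ordinary reasons for the consistent direction:

1. The dyes score borderline cells differently. DAPI gives a clear nuclear signal in slightly leaky cells that may take up too little trypan blue for me to call them dead.
2. I can miss dead cells by eye. Trypan blue can turn them into faint, swollen ghosts that look like debris, which nudges my manual viability upward.

Four out of four is also less striking than it feels. Even with no bias, all four differences would share a direction one time in eight, and a manual count of 200 cells carries about three points of uncertainty either way. The offset is probably real, but matching totals, steady yields and normal attachment all say the cells are fine.

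For the write-up, I'll report 91 to 94% viability by automated AO/DAPI counting and stick with that method so the numbers stay comparable. I'd only revisit this if the gap grew to around ten points or attachment fell off. I can stop counting everything twice and seed the coverslips.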